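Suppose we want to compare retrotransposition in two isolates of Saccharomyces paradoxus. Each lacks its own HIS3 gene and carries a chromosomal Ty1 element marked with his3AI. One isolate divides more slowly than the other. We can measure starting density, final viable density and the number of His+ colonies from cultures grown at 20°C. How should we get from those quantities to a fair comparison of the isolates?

Harvest both isolates in mid-exponential phase after similar doublings, and plate without outgrowth.

To see why, let f be the His+ fraction and u the small fraction newly marked per doubling. If marks are stably inherited and their carriers grow and plate normally, each doubling adds about u on average. Starting without marked cells, we get f ≈ ug, where g = log2(final density/starting density). Thus, with constant u, f/g should be independent of harvest time, and regrowth should not lower f.

Both predictions can fail in laboratory S. cerevisiae of the BY background carrying one chromosomal reporter. Apparent rates can drop about sixfold by early stationary phase, and overnight regrowth of density-fractionated stationary cells at 30°C can lower f. Which assumption breaks is unknown, so even exponential values need not equal u.

For S. paradoxus this remains a risk, which plating replicates at all three stages would test. Matching histories is cheap regardless. Start both isolates at 5,000 cells/mL, let the slower one reach the same mid-exponential density, and report the ratio of their frequencies alongside phase and doublings.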